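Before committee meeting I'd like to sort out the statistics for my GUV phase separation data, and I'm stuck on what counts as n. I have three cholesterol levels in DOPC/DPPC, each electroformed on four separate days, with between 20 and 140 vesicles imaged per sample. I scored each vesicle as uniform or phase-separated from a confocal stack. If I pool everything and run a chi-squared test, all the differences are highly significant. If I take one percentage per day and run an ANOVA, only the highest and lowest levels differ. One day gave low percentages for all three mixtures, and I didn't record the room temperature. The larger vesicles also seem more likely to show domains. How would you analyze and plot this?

Your n is four independent preparations per composition. Vesicles from one electroformation share its history, so the pooled chi-squared test overstates your certainty.

I'd fit a mixed-effects logistic regression, which handles the unequal counts. In R's lme4, use glmer(separated ~ cholesterol + (1|day) + (1|prep), family = binomial), with cholesterol as a factor and twelve prep IDs. Four days give shaky variance estimates, so check it against an ANOVA on the twelve logit-transformed proportions, with day as a block and Tukey comparisons. Blocking removes the shared day shift that probably weakened your first ANOVA. If the two disagree, report the more cautious one, with confidence intervals.

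Then add log diameter to the mixed model and see whether the cholesterol effect holds. Domains are harder to resolve on small vesicles, so also try a common size cutoff, such as 10 µm.

Keep the low day, and show the analysis without it as a sensitivity check. A warm room is plausible because these mixtures can be near their miscibility transition, but you can't establish that now. Record the stage temperature from here on.

Plot percentage separated against cholesterol, showing all twelve points, colored and connected by day, with vesicle counts in the legend. Your committee can then see whether the trend repeats each day. A second panel can show percentage separated by diameter bin.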